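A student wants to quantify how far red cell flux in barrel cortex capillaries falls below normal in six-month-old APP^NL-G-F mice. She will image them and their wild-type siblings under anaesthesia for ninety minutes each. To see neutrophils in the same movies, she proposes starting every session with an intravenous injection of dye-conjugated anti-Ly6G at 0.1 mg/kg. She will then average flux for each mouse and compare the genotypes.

Question 1: Why might her comparison mislead, although all the mice get the same injection?

Answer: The genotypes do not respond alike. At this dose, anti-Ly6G raises cerebral blood flow in anaesthetised APP^NL-G-F mice within her ninety minutes, and no rise is detected in wild-types. Improving only the group with lower flow hides some of its deficit. Reduced neutrophil adhesion is the probable cause, though it is unproven.

Question 2: Results on this differ across laboratories. How can she tell whether it happens in hers?

Answer: She should measure baseline flux in model mice, then give some the antibody and the rest an equal volume of vehicle. For each mouse she calculates later flux minus baseline flux over the ninety minutes. If the gain is greater with antibody, labelling is affecting her result.

Question 3: Which recordings should supply the deficit she reports?

Answer: She needs recordings from mice that have had no antibody, whether earlier in the session or in a separate cohort. Her default should be to record flux in both genotypes and only then label the neutrophils.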